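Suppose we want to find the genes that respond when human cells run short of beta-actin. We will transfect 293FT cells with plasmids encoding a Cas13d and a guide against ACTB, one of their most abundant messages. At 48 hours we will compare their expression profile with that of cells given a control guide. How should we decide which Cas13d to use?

Most people would take the strongest silencer that leaves rRNA intact. To see why that fails, write out what the comparison contains:

Observed change = response to actin loss + side effects of targeting + noise.

The control guide engages no target, so subtracting it leaves the second term in place. With abundant transcripts in 293FT, that term typically spans hundreds of genes for DjCas13d, even when rRNA appears normal. For hfCas13d it is much smaller, while knockdown is broadly alike. Giving up a little silencing therefore buys a more interpretable profile.

Because other groups' comparisons are mixed, we should probe that term ourselves. Untargeted mCherry, expressed separately, provides a rough probe. Run each enzyme, with its own direct repeat, using shared ACTB and control spacers in three or more replicates. At 48 hours, measure ACTB by qPCR and calculate 1 − (targeting mCherry ÷ control mCherry).

If hfCas13d silences adequately with no larger drop, we keep it. Otherwise, RNA-seq of both against their controls decides. We then confirm the leading genes by siRNA.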